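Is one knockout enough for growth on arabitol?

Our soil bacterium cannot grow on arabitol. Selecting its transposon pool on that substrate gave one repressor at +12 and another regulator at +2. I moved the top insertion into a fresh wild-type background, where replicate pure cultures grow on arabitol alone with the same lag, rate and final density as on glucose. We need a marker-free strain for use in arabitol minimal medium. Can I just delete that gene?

Best answer: Yes. A huge score misleads when it comes from a poor grower outcompeting a pool that cannot grow at all. While that remains possible, it is worth looking for a second repressor and building the double alongside both singles. But your reconstructed mutant already grows as well on arabitol as on glucose, so you have shown directly that one disruption suffices. Make the single in-frame deletion, confirm with replicated growth curves that it behaves like the insertion, and leave the +2 gene alone.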